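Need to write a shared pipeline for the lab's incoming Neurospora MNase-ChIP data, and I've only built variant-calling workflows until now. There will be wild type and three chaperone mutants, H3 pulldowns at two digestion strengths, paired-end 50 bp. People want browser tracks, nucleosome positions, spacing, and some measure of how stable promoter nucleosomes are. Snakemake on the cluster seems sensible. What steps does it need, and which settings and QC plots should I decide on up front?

Snakemake suits this, with a sample sheet listing strain, digest, replicate and input.

- Trim with fastp, align with Bowtie2 (-X 1000, --no-mixed, --no-discordant) and keep MAPQ 20 or above. Mark duplicates but retain them, since MNase produces real ones.
- Make 1 bp bamCoverage --MNase tracks for 140 to 200 bp and under 140 bp, overriding its default length limits. Scale each class to its own CPM.
- Call positions with DANPOS, and estimate spacing from dyad phasograms.
- Score promoter stability as the light-to-heavy log ratio per size class, testing genotype by digest in edgeR. This measures relative MNase sensitivity. Even light digestion can cut fragile nucleosomes short, so check whether Neurospora promoter troughs hold short-fragment peaks that fade with heavy digestion.
- Plot insert sizes, GC bias, replicate PCA, TSS heatmaps and V-plots.

Ask now for three replicates, inputs, libraries retaining short fragments, one very light digest and matched digestion across strains, because uneven digestion mimics a phenotype. Detecting global histone loss also requires spike-ins.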